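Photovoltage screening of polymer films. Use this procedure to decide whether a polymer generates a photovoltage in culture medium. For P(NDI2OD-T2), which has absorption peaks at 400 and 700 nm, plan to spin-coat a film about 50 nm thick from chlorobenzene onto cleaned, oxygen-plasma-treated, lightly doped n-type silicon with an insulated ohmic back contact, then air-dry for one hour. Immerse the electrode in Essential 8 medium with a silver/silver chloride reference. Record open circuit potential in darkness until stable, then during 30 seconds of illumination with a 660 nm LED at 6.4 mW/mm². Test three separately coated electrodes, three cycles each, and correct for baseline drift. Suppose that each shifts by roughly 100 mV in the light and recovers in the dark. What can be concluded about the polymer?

The obvious reading is that the polymer generates a photovoltage of about 100 mV. It absorbs at 660 nm, the shift follows the light, and the response repeats across three electrodes after drift correction.

The substrate undermines that reading. Lightly doped silicon is itself an efficient photoelectrode. A 50 nm polymer film absorbs only part of the red light, and roughly half or more will pass through to be absorbed within the first several micrometres of silicon. Wherever the silicon bands bend at the interface with its oxide, the polymer or the electrolyte, the resulting charges separate and shift the open circuit potential. At 6.4 mW/mm², about six times the total intensity of sunlight, silicon can readily give tens to hundreds of millivolts and recover in darkness. The thin oxide left by plasma treatment does not prevent this, because an open circuit measurement needs almost no current. Insulating the back contact does not prevent it either, and every replicate shares the same substrate.

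To test the polymer, coat it on a conductor with negligible response to red light, such as indium tin oxide glass or gold. Repeat the measurement alongside an uncoated electrode in the same medium, keeping the reference electrode shaded. A reproducible shift that appears only with the coating supports a polymer photovoltage, especially if its wavelength dependence follows the polymer's absorption. Illuminating the existing electrodes near 950 nm, where silicon absorbs and the polymer barely does, would reveal a silicon response. Subtracting a bare silicon trace is not sufficient, because coating changes the junction and its band bending.

As written, the procedure shows only that the combined silicon and polymer electrode responds to light. The silicon could account for the entire signal, so whether the polymer generates a photovoltage remains undetermined until the substrate is changed.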